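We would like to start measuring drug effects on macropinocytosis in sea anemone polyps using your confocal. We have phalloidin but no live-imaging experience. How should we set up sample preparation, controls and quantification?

Measure uptake of fluorescent dextran in fixed polyps, which avoids live imaging. Phalloidin outlines cells, but actin cups alone don't demonstrate uptake, since a drug that stalls them can raise their number without adding vesicles.

Pretreat small, unfed polyps for 30 minutes, then add lysine-fixable 70 kDa dextran (0.5 to 1 mg/mL in their usual seawater) for 30 minutes with drug present. Relax with magnesium chloride, wash thoroughly, and fix in 4% formaldehyde. Stain with phalloidin and DAPI, using minimal detergent.

Include vehicle, chilled, EIPA (try 50 µM) and no-dextran controls. Pilot untreated animals first to choose a pulse length and a dye that avoids their autofluorescence.

Collect matched z-stacks at 40x or 63x with identical settings. Measure intracellular dextran per tissue volume, blinded, treating each of 6 to 10 polyps per group as one replicate. Note any contraction, which limits tracer access.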